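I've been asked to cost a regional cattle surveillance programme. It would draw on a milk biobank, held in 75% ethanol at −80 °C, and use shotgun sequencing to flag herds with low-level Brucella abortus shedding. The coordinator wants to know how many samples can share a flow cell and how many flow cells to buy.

The price depends on Brucella's share of the reads, since depth per sample is roughly the target reads required divided by that share. If I cost total extraction, I'll mostly be buying bovine sequence and may still miss light shedders.

Does the preservative force that on me? It doesn't. Host depletion with HostZERO leaves a few tens of B. abortus cells per mL detectable in cow's milk banked this way.

My bench estimate must cover containment through inactivation, pelleting the equivalent of 1 mL of milk at 16,000 × g, resuspension in 200 µL of PBS, and the kit procedure with precooled milling at 50 Hz for 3 minutes. I'll add libraries for target-free milk and blanks, given the practical lesson that reagent DNA can pose as extra Pseudomonadaceae.

Raw milk gains about one to three orders of magnitude in read share, but that factor is unmeasured after ethanol, so it stays out of my spreadsheet. I'll budget for depletion throughout and size the flow cell order from a first batch containing realistic low-level positives.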